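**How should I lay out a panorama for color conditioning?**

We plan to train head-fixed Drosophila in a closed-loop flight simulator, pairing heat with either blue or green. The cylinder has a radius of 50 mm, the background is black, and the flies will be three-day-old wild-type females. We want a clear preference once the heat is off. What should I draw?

**Best answer**

Your animal can turn the scene but can't look up or down, so your drawing decides which band of retina gets the cue. A cue can be perfectly visible in one band and still support little memory there. Nobody knows why, so the right band has to be found by experiment.

Here the obvious drawing would put the colors at eye level. On black, flies tell such bars apart and dodge the heat during training, yet can show almost no preference afterward. You might discard a perfectly good stock as poor learners.

Center the bars 20° above the eye's equator. Draw four, alternating blue and green, each 40° wide and 20° high, with centers 90° apart. Height above the eye is the radius times the tangent of the elevation, which puts your edges at 8.8 and 28.9 mm. Treat these as starting values for your rig. Level every head under a scaled eyepiece, with the clamp oriented as in the simulator, because upward pitch lowers the frontal image by about the same angle.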